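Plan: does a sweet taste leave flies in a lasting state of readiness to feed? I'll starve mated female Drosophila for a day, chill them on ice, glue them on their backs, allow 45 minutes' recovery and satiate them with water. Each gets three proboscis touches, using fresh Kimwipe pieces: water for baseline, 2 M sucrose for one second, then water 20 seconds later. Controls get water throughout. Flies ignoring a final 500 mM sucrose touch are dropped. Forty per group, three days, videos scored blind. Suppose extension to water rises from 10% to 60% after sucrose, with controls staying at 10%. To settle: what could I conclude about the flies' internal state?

I'd like to read the rise from 10% to 60% as a lingering central excitation, so I need to ask whether the third touch really delivers only water. The controls deal with repeated touching, chilling and gluing, but they never have sugar on their mouthparts.

A fresh Kimwipe keeps the water clean, but it doesn't clean the fly. Sucrose at 2 M is a syrup that will cling to the labellum and its bristles, and nothing in the next 20 seconds reliably removes it. The wet tissue then redissolves it right at the taste neurons. How much would matter? Starved flies can extend to a few tens of millimolar, so even a roughly hundredfold dilution could work. That is easily plausible here, and could account for the whole increase. Blind scoring and the final sucrose check wouldn't expose it.

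I also wonder whether swallowed syrup could restore thirst. A one-second sip acting within 20 seconds in a water-sated fly seems a much weaker explanation, although it does mean taste isn't the only thing delivered.

So I could conclude that sucrose contact increases extension to a later wet touch, but not that the flies' internal state has changed. A persistent state may exist, yet flies simply tasting leftover sugar would give the same result. I'd apply sucrose to a leg and test water on the untouched labellum, preventing grooming between them, or briefly activate sweet neurons optogenetically and test after the light is off, with genetic and light controls. Enhancement that survives this and fades over longer delays would support lasting readiness to feed.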